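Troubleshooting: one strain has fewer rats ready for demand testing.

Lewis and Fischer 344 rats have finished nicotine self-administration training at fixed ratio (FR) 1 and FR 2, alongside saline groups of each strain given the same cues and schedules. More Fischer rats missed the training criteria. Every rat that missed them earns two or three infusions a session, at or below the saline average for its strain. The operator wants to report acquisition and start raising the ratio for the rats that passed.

Classifying rats after FR 2 can mislead when some of the failures take plenty of drug while pressing both levers. Such rats may begin to favor the active lever once infusions cost more, so they should enter escalation and count as late acquirers if they do. Dropping them can exaggerate a strain difference.

Here, every failing rat takes no more infusions than saline controls do. There is no group with substantial intake to reassess, so classify after FR 2 as planned.

1. Confirm catheter patency. Exclude rats with failed catheters from the analysis, because their low intake says nothing reliable about nicotine reinforcement.
2. From the third session onward, average each rat's active presses, inactive presses and infusions over a rolling three-session window.
3. For each strain and window, calculate the upper 95% confidence limit of the saline infusion mean as mean + t × SD/√n. Here n is the number of saline rats, and t has n − 1 degrees of freedom. A cutoff borrowed from another lab may not reflect how much your rats press without drug.
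4. Count a rat as an acquirer when its mean infusions exceed that limit and its active presses average at least twice its inactive presses. Advance these rats, and record the rats with low intake as non-acquirers.
5. Tabulate which criterion each non-acquirer missed, so readers can see that none failed on lever preference alone.
6. Score the saline rats by both criteria to gauge false positives. An individual can exceed a confidence limit for the group mean.
7. Report each strain's proportion acquiring after FR 1 and after FR 2. Compare intake in all patent rats and in acquirers alone, and state that the demand estimates describe acquirers.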